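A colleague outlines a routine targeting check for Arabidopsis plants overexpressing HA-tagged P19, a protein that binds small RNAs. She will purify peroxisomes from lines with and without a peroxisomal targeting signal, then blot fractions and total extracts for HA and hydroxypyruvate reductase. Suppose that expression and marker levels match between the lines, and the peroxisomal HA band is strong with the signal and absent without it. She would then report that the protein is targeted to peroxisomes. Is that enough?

Yes, that result would support her report. The trouble with HA-containing fusions arises when the peroxisomal band is faint or missing. A line can then be rejected even though it delivers its small RNA cargo, and the RNA has to be probed before deciding. Her supposed band is strong and depends on the signal. HA fusions can give such a band, and it is good evidence of targeting.

She can carry out the check in the ordinary way.

1. Grow both lines together and keep them in the dark for 16–20 hours before harvest. Collect 20 g of rosettes per sample and do not freeze them.
2. Reserve some material from each line for total extract. This establishes that the control makes the fusion, so its empty peroxisome lane cannot be blamed on a lack of expression.
3. Purify peroxisomes from both lines in parallel, with the same buffers and handling, so that carryover from the rest of the cell should be comparable.
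4. Blot the preparations for hydroxypyruvate reductase. Similar amounts show that she is comparing similar quantities of organelles.
5. Run equal amounts of the two peroxisomal fractions on one gel, alongside the total extracts, and probe for HA. Read both fraction lanes from the same exposure, and check that the band has the expected size.
6. Present the HA and marker panels together, including the line without the signal, since the contrast between the lines is what supports the claim.

Her claim concerns where the protein goes, and this blot would answer it directly. Probing for cargo, increasing the load or building an untagged version would add work that the claim does not need. I would approve the plan as written and, given that result, report the fusion as targeted to peroxisomes.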